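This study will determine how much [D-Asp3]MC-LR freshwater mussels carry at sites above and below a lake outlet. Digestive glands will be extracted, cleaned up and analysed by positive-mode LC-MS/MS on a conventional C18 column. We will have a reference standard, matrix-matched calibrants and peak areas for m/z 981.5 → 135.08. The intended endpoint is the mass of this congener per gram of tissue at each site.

That transition also counts isomers lacking an Adda backbone methyl if they coelute. They do so in engineered E. coli extract on polar-embedded C18, but mussels and conventional C18 need their own check. We will therefore compare tissue extracts with the standard, looking for 553.3, 361.2 and 585.3 rising together under the analyte beyond the standard's levels. If they do, we will try quantifying on 539.3, using a standard to confirm separation from [Dha7]MC-LR, which shares it. Affected samples will be reported as summed isomers until a selective transition is validated.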